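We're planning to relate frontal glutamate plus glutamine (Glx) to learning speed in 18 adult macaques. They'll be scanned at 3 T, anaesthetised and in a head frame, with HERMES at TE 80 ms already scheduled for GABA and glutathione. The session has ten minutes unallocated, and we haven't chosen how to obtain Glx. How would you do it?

Movement would normally head the list of worries, but anaesthesia and the frame should control it.

Your question depends on putting individuals in the right order, and it's tempting to use a by-product of a measurement tuned for something else. When that by-product is faint and overlapped, fitting errors can shuffle the order, probably because neighbouring signals get confused with it. Glx at 80 ms is such a by-product. Shuffling would weaken a true relationship with learning, and you might abandon a sound hypothesis.

In adult humans, the HERMES sum looks safest because nothing is subtracted, yet its Glx can have a higher coefficient of variation than the GABA difference spectrum's and can follow linewidth. Neither dependably matches short-TE PRESS rankings, even after rescaling. Human results are mixed across labs, and in macaques I can only suspect the same.

Spend the spare minutes on PRESS at about TE 30 ms in the same voxel, and prespecify it for the learning analysis. Before looking at behaviour, compare the three estimates' coefficients of variation and correlations with linewidth. Keep PRESS in later sessions unless a HERMES estimate achieves a consistency intraclass correlation with it above about 0.75.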